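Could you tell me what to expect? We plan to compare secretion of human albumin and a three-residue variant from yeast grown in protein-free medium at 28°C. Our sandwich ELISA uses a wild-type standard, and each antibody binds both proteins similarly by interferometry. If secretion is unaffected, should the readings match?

Interference from serum albumin is the usual fear, but your medium contains none. I'm more concerned that one form sets the scale for two. When a detector responds unequally, a change of form looks like a loss. In hybrid fruit flies, occupied ovary regions can look empty because a germ-cell antibody sees only one parent species' marker.

Your variant could similarly seem poorly secreted, although an overestimate is also possible. Interferometry with single antibodies doesn't settle this, since your detector must bind albumin that is already held.

So the readings needn't match. Sandwich assays can be about fourfold off despite similar affinities, possibly because capture disturbs a distant epitope, and they still dilute linearly. Purify a little of each albumin from your yeast, determine concentrations by A280, and run both curves in medium on one plate. Read each strain against its own protein before saying anything about secretion.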